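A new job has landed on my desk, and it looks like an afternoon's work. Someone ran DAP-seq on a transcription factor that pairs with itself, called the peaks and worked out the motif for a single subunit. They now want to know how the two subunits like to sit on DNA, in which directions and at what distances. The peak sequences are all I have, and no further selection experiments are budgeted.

My instinct is to tally consensus pairs against a background with the same monomer abundance. That will do for separated halves. But subunits only 0–1 bp apart may read DNA differently, leaving one half unrecognizable even with a mismatch allowed. An empty cell in my table could be the protein's favorite dimeric site.

So I need matrices spanning the whole site, with neither half dictated by the monomer. Long-insert SELEX is the demonstrated route, and ordinary discovery on a few thousand peaks will probably miss such long motifs. My fallback is untested, so I'll set aside validation peaks first. In the rest, I'll align and orient single monomer matches, look for words enriched at fixed flanking offsets, and build matrices from those subsets.

Next I'll scan the reserved peaks at p = 0.00001 and divide their hits by hits in shuffled copies. One good half could produce enrichment alone, so the decisive check is to change the odd half's informative bases and see whether most matches disappear. I'll also request a gel shift against a single-site probe. Until then, empty tight spacings get labeled "unresolved."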